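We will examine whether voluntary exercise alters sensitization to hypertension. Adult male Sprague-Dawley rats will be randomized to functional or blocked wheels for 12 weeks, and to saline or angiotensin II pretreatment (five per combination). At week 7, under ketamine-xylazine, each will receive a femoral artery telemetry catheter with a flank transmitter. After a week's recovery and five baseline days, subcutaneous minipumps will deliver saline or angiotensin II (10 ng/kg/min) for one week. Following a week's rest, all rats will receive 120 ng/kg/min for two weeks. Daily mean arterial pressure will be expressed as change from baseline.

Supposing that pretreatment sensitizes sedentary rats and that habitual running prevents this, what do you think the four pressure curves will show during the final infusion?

My first thought is about the catheter, because femoral placement usually sacrifices flow through that artery, and these rats need their legs for the treatment. Running will probably dip after surgery, and the flank transmitter may add discomfort. To erase protection, though, that would have to cause prolonged inactivity. Rats develop collateral supply and generally resume running, and these have about seven weeks of training plus twelve days before pretreatment. Wheel counts would reveal any exception.

I also wonder about ketamine, since NMDA receptor blockade could interfere with the neural plasticity behind sensitization. However, it will have cleared long before pretreatment, and every group receives it. Any brief anaesthetic for pump placement is likewise shared, and I would expect mainly a short disturbance in the traces.

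I therefore expect all four curves to start near zero, since 10 ng/kg/min is essentially subpressor, and to rise during the 120 ng/kg/min infusion. The blocked-wheel rats pretreated with angiotensin II should separate upward over several days and finish highest, at roughly 35 to 45 mmHg above baseline, against roughly 15 to 25 for blocked-wheel saline rats. Both running groups should lie close together, near or somewhat below the sedentary saline curve. The signature of protection is a pretreatment gap in sedentary rats that disappears in runners, who still respond to angiotensin II. Since the schedule totals nearly thirteen weeks, I would keep the wheels available through the last recording.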